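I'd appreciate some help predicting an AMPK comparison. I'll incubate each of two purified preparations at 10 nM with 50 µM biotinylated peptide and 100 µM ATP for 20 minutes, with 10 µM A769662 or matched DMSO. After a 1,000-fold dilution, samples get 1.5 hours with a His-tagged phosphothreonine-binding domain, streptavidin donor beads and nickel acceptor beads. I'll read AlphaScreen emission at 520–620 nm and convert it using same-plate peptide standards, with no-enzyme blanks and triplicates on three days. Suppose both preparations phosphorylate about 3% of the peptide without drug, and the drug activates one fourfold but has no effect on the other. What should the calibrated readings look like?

AlphaScreen produces light when phosphopeptide bridges the two beads, letting singlet oxygen from the illuminated donor reach the acceptor. Your standards convert that light into phosphopeptide concentration.

A coloured or fluorescent compound could distort the signal, but A769662 falls from 10 µM to 10 nM before detection. Even with a generous extinction coefficient, its absorbance would be roughly 0.001 or less, and ordinary fluorescence could not mimic this signal, which is read after a delay and at shorter wavelengths than the 680 nm excitation. The unresponsive preparation also carries the same amount of drug, so a difference between the two reflects kinase activity.

With DMSO, both preparations should read about 1.5 nM phosphopeptide in the well, corresponding to 1.5 µM in the reaction. With drug, the responsive preparation should reach about 6 nM, or 6 µM in the reaction. That is 12% conversion, so substrate depletion will barely reduce the fourfold increase. The other preparation will stay at about 1.5 nM, and the blanks should be near zero.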